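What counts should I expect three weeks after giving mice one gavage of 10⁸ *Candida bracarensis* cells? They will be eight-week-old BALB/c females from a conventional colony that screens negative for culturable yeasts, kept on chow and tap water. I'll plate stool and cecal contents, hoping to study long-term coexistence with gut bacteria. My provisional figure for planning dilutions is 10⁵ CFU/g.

**Best answer:** Confusion with native yeasts is what people tend to ask about, but the colony screening makes that unlikely.

More important is that you are seeding a place whose niches are already filled. Latecomers to such places generally stay rare if they stay at all, so numbers familiar from hosts with depleted communities are a poor guide. Your mice keep all their bacteria, and I suspect that your figure is much too high. Dilutions based on it could turn real carriage into blank plates, tempting you to use antibiotics on the bacteria you hope to study.

The closest guide I can offer is its relative *C. glabrata*. In untreated C57BL/6J mice, that dose can leave about 10³ CFU/g in the cecum at three weeks, a hundredth of your estimate. Reports conflict, though, for unknown reasons: that persistence comes from one facility, while others see the yeast vanish in 2–6 days. With a different species and mouse strain, be ready for either.

Settle it with a few cages on plain water and separately housed saline controls. Follow stool from day 1, remembering that early colonies may just be inoculum passing through. Homogenize 50 mg in 1 mL and spread 0.1 mL undiluted on each of several plates, since 10³ CFU/g means only five colonies apiece. Count the model as working, however low the plateau, if most mice remain positive on day 21 and the controls grow no yeast.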